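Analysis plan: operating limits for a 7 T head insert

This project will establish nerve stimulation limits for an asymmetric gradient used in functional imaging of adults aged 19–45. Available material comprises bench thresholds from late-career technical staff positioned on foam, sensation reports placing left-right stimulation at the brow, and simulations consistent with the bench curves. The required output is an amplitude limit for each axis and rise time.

Discounting all bench thresholds equally is customary, but the face-stimulating left-right threshold can fall much further in the scanner than the others. Older age and footward placement both inflate it, the latter by roughly 20 mT/m per centimeter on single-coil evidence.

We will therefore measure this axis directly in 20–30 adults spanning ages 19–45, verifying glabella position on localizers at deepest insertion and 2 and 4 cm footward. Logistic regression will relate sensation to amplitude, rise time, age, and offset. Limits will lie below the median predicted for the youngest, deepest-positioned participants.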